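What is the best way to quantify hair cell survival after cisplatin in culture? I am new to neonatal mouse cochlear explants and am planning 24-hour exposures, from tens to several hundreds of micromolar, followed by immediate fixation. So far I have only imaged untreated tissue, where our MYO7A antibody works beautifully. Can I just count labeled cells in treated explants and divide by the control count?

That ratio can badly exaggerate killing at the top of your range. Around 500 μM, hair cells can be almost all present yet almost invisible with MYO7A. The suspected reason is that cisplatin shuts down protein production. Moderate doses really do kill, and those cells fade beforehand, so dimness cannot tell you which outcome you have.

Let anatomy decide. Add phalloidin, a nuclear stain and an antibody to cleaved caspase-3, then take confocal stacks. A bundle or cuticular plate over an intact nucleus counts as a hair cell, with or without MYO7A. A vacant position is a loss, and a fragmented nucleus or caspase labeling marks a dying cell. Check depth in side views, since supporting cells underneath may be the ones dying. Compare counts per 100 μm from the same cochlear region.

The evidence for this effect is limited and short-term, so verify it by moving some treated explants into fresh medium for 24 hours. MYO7A should come back nearly to normal while the anatomical count stays the same.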